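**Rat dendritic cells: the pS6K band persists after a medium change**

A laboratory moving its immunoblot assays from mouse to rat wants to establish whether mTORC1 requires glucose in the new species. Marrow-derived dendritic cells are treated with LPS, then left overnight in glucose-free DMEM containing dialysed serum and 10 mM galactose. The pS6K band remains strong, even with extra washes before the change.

This medium supplies galactose. In activated mouse dendritic cells, that sugar permits enough respiration to stop AMPK from switching mTORC1 off, and rat cells may behave likewise.

Omit the galactose and vary glucose alone. Following 8 hours of normal activation, compare 10, 2 and 0 mM for about 20 hours, keeping the dialysed serum. Look for weaker pS6K and stronger pACC in viable cells, with 20 nM rapamycin marking full inhibition. The pattern is not established for rats, so also blot pACC in your galactose lysates to see whether AMPK stayed off.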